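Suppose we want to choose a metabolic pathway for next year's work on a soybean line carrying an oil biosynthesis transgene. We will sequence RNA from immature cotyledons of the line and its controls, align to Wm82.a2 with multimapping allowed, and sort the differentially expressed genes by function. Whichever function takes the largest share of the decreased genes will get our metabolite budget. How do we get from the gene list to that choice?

Start by searching the sequence of every hit against known nuclear and organellar ribosomal RNAs, and look at the borderline alignments yourself. Wm82.a2 annotates dozens of ribosomal DNA segments as ordinary genes. In data like ours they pass the significance and fold-change filters, nearly all in one direction, and they can supply a quarter to a third of the decreased list.

Think about what that does to our budget decision. If a third of the denominator is rDNA, every real pathway's share shrinks to two thirds of its proper value. Any functional labels attached to those models get votes too. Yet we are probably seeing a single difference in rRNA content, counted over and over.

So give the matches their own row, and write down the increased and decreased totals twice, with them and without them. Don't sweep ribosomal protein genes into that row. They make real mRNAs and can move the opposite way, so they get a separate category.

Then divide each category's decreased genes by the decreased total, leaving rDNA out of both, and choose the pathway from that ranking.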